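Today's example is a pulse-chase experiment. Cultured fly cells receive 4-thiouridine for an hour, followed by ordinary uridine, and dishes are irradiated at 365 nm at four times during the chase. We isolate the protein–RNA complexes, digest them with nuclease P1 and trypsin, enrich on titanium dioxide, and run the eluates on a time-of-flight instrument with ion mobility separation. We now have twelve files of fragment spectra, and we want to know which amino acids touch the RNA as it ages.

These spectra begin when light joins a thiolated base to an amino acid, typically with loss of H₂S. The enzymes then trim both partners, leaving a peptide with a small stub of RNA. Since P1 leaves 5′-monophosphates, you would expect one phosphate per nucleotide. Yet the commonest stub can be one nucleotide with two phosphates. Leave it out and you may lose your largest group of identifications without any warning, whichever analyser you use. Intact dinucleotides have different masses and cannot rescue it.

So first, enter both the diphosphate, C9H12N2O11P2, at +385.9916 Da, and the monophosphate, C9H11N2O8P, at +306.0253 Da.

Second, run a broad pilot. Include the monophosphate extended by C, U, A or G, at +611.0666, +612.0506, +635.0778 and +651.0727 Da, and variants with extra HPO₃, +79.9663 Da, or retained H₂S, +33.9877 Da. Drop extras that lack convincing spectra, because they invite false matches.

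Third, make the adducts cleavable. Fragments may retain the whole adduct, its phosphate-loss products, the base at +94.0167 Da, or nothing. Choose the combination giving the most matches at 1% false discovery rate.

Fourth, allow any residue to crosslink, and permit at least two missed cleavages, since most crosslinked peptides are incompletely cut.

Fifth, leave protein phosphorylation out, but remember that a phosphopeptide with the monophosphate weighs exactly what a plain peptide with the diphosphate weighs. For each site, find several fragments showing that serine, threonine and tyrosine are unphosphorylated.

Sixth, treat a parallel sample with lambda phosphatase, which acts poorly on nucleotides, and verify in a separate search that ordinary phosphopeptides fall sharply. Diphosphate matches should persist. If they vanish, suspect phosphopeptides.

Finally, count your own adducts. The evidence for this form's dominance is limited to yeast, and its suggested origin in dinucleotide breakdown is unproven. Other enzymes or enrichments may shift the balance, and unlabelled RNA irradiated at 254 nm needs different masses.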